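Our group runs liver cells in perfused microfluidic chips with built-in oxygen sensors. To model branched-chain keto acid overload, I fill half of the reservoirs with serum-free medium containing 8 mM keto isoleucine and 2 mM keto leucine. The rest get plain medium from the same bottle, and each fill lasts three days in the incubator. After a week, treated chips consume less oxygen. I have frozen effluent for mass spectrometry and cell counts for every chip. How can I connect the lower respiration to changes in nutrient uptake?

Your two sets of chips may be receiving different amounts of riboflavin, which cells need to make respiratory cofactors. Keto isoleucine near your concentration can strip out a large share, possibly half or more, while the medium is still fresh. Keto leucine may also speed its breakdown. Effluent alone cannot distinguish this from uptake. Support for the size of the loss is slim, and its effect on cells is unsettled, so test your own system.

First, and above all, prepare both media and quantify riboflavin itself in each, using an isotope-labeled standard to rule out ion suppression. An absence of breakdown peaks proves nothing. Check pH, osmolality and keto acid levels as well.

Second, sample stored medium and reservoirs across a full fill, and perfuse cell-free chips. Let those results set your refill interval. Matching riboflavin throughout means no remedy is required.

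Third, if the gap exceeds assay scatter, shield the fluid path from light and try delivering the keto acids through a separate line. Alternatively, replenish the vitamin or lower it equally in controls. Assay whichever option you choose, as none is validated.

Fourth, calculate steady-state uptake per cell as q = F × (Cin − Cout)/N, where F is flow rate, N is viable cell number, and the concentrations are that chip's measured inlet and outlet. Subtract chemical loss within the chip. Borrowing the plain medium's inlet could inflate the answer severalfold.

Fifth, repeat the oxygen measurement with riboflavin matched before attributing the decline directly to the keto acids.

Finally, profile fresh medium at several doses for other changes. Keep signals that follow dose with R² above 0.8, excluding possible artifacts eluting within 0.1 minutes of either additive. You may find thiamine adducts without thiamine depletion, cysteine thiazolidines that are probably still usable, or a reaction between keto leucine and pyruvate.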